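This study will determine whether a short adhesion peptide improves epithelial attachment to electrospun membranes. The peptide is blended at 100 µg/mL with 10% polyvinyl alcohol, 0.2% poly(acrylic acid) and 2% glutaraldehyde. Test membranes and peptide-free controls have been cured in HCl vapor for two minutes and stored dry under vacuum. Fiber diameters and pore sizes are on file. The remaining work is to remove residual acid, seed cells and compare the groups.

The peptide is only blended in, and the membranes have not yet been wetted. Washing first with water or medium would leach it out, making an active peptide appear useless.

Both groups will therefore go directly into 1 M NaOH (corrosive) for 12 hours at room temperature before any wash. Medium washes will follow until the pH matches fresh medium, then 12 hours of ultraviolet exposure and 6 hours in medium at 37 °C.

The primary outcome will be attached cells divided by attached plus floating cells, measured a few hours after seeding, following 10 minutes of shaking at 50 rpm. Unshaken counts and proliferation discriminate poorly and will not decide the comparison. Soluble peptide at 100 µg/mL should reduce attachment, while a scrambled version should not.

Because the retention mechanism is unknown, fluorescent peptide will provide a direct check. We will measure membrane and liquid over 24 hours in water or NaOH, then give treated membranes another day in water, expecting little release. Readings will use pH-matched standards and a dye-only alkali control.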